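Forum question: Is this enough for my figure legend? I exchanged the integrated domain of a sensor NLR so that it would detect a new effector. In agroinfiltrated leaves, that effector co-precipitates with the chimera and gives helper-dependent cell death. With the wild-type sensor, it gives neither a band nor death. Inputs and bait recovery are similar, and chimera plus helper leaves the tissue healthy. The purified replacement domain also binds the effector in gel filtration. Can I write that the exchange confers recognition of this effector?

Best answer: Dismissing that band as incidental sticking would throw away a sound result. Yes, you can write that.

There is a real trap in these experiments. An effector, typically the one the receptor originally detected, can associate with regions outside the integrated domain. Because a chimera keeps those regions, the effector may still precipitate even though it neither binds the replacement domain nor activates the receptor. Interpreting such a band takes a receptor with the domain deleted.

Your wild-type lane settles the matter for this effector. That sensor contains all the regions your chimera retained, was recovered equally well, and did not bring the effector down. Those regions therefore do not account for the band on their own. The association arrived with the new domain, gel filtration shows direct binding, and the leaves show a response that needs both effector and helper.

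Go ahead with the ordinary interpretation. Show the two sensors side by side with their inputs, add the binding and cell death panels, and state that the exchange confers recognition in transient expression.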